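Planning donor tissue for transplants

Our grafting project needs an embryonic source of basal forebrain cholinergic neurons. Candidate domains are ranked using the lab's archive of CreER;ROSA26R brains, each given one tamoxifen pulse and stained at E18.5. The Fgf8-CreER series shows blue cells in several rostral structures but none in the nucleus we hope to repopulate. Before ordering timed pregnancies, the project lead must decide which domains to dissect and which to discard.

1. Verify recombination before rejecting any donor domain. Confirm Cre activity before the target neurons are generated, remove any neomycin cassette, and try tamoxifen on consecutive days. ROSA26R marks most adult forebrain neurons when well driven, making timing and efficiency the first explanations for an empty nucleus.

2. Breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Descendants must also express the reporter, and ROSA26R seems to overlook some neurons of Fgf8-CreER and Fgf17-CreER lineages, even in late embryos. The cause is unknown, the evidence qualitative and other labs' findings mixed, so test it here.

3. Compare matching E18.5 sections after identical dosing. Tau-only label in the target keeps the domain in contention. Guide dissections with ROSA26R, because Tau omits progenitors.

4. Co-stain Tau brains for choline acetyltransferase at about six weeks. Divide double-positive cells by all cholinergic cells, since sparse labeling can cover much of a rare subtype.

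5. Verify unexpected signal with uninjected controls and Cre in situ hybridization before ordering animals. Record remaining blanks as undetected under the conditions used.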